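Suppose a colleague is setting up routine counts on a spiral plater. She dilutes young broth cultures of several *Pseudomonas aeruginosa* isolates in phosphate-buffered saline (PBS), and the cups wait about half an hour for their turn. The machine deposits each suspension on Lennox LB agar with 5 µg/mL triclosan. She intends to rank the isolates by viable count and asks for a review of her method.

Reading these spirals as full counts is customary, but it misses living cells. Although *P. aeruginosa* is triclosan-resistant, this much PBS handling followed by triclosan agar costs roughly a quarter to four-fifths of the colonies. The same suspensions yield more without triclosan. Because the shortfall varies by strain, it can reorder her ranking, however accurately the machine dispenses. Her cultures are pure, so using LB at every handling step and plating promptly would prevent it. To keep her PBS routine, she should load Vogel–Bonner minimal agar without triclosan and rank the isolates from those plates.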